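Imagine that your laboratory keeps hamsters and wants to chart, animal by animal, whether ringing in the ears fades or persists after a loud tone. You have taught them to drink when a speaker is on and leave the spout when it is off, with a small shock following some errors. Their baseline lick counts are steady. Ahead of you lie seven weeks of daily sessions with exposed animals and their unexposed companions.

A low lick count in silence depends on what the animal expects to happen, as well as on what it hears. Take away the shock and that expectation changes. Even a healthy hamster will resume drinking, and your old cutoff will label it as having tinnitus.

So leave the consequences exactly as they were at baseline, for exposed animals and controls alike. Keep the weakest one-second shock that moves each animal off the spout. Leave the first two seconds of silence unpunished, and shock half of the silent licks at most. Stop at two shocks for any preceding frequency band and ten for the session.

You may object that this teaches the animal to ignore its ringing. Some relearning is possible, but in rats, tinnitus-like licking can last for weeks under this schedule. Look for a band that stays above the baseline ceiling through weeks five to seven, because early positives often fade. These settings come from male rats, so pilot them in hamsters and make sure that unexposed animals stay suppressed.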